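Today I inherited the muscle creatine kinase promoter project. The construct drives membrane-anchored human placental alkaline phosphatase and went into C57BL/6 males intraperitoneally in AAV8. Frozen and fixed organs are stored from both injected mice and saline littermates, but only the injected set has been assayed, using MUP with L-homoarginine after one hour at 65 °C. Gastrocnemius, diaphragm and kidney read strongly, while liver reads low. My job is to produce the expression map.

I cannot draw the map until those saline organs have been run. It would be easy to label everything that survives heat and L-homoarginine as reporter, but mouse kidney can retain plenty of endogenous activity under these conditions. That is my working explanation for the renal signal. The supporting evidence is modest and gives me no magnitude to borrow, so our own controls have to supply it.

First, I will assay every organ from several saline mice beside fresh aliquots from the injected mice. This matters most, because neither buffer nor low-reading liver tells me what an ordinary kidney does.

Second, I will convert slopes to enzyme amounts with a placental phosphatase curve and divide by protein. For each organ, net activity equals the injected mean minus the saline mean. I will attach a confidence interval, remembering that a wide one could hide weak expression.

Third, I will stain the fixed material, whole and sectioned, with saline tissues and a known positive in the batch.

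Fourth, I will judge kidney on both readouts. Similarly high activity in the two groups with no staining means background, and kidney leaves the specificity comparison with an explanation in the legend. Only a surplus over saline, confirmed by staining or reporter mRNA, earns it a place among the expressing organs. If the stored controls prove unusable, I will mark kidney as unresolved, since the reading alone cannot settle it either way. Muscle signals stand if their saline counterparts are low.

Fifth, I will run vector genome qPCR on liver and any other silent organ. Finding genomes would support promoter restriction, whereas finding none would mean the promoter was never tested there.

Finally, I will label the map as applying to intraperitoneal AAV8 at this dose. Different delivery could reveal expression elsewhere.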